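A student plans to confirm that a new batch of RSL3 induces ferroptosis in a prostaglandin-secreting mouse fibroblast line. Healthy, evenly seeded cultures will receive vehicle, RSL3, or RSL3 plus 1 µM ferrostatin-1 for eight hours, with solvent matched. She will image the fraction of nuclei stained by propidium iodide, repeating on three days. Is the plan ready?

The design identifies a process by what one inhibitor prevents. Such reasoning fails when the inhibitor reaches a second process and both contribute to the readout. In sea urchin embryos, an excess of the BMP inhibitor Smad6 also suppresses responses to Nodal, and because both signals restrict the same tissue, BMP's role looks too large.

Ferrostatin-1 does have a second action in fibroblasts, since it can reduce prostaglandin release from healthy cells. Were the student measuring PGE2, she would need to judge rescue against inhibitor alone, and release against cell-free medium as well as vehicle.

Propidium iodide, however, marks cells with broken membranes. Her count contains no secreted product whose suppression could cancel out a rise, and unconsumed lipids in the medium add nothing to it. The three groups are ready to run. Staining that rises with RSL3 and stays near vehicle with ferrostatin-1 will support ferroptotic killing.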